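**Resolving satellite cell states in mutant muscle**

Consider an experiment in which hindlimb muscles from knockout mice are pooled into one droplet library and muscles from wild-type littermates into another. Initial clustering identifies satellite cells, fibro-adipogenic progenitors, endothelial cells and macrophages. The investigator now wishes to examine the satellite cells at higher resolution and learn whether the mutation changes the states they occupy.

In this design, anything peculiar to one library looks like an effect of genotype. Conventional filters for mitochondrial, ribosomal, sex and dissociation genes give incomplete protection, because Cmss1 and Cdk8 pass through them. Both can be elevated library-wide and pull otherwise similar cells apart. They should be listed for exclusion together with Gm42418 and Malat1.

To discover others, begin with the complete dataset. Calculate the knockout versus wild-type fold change separately for each major population, and intersect the results, retaining genes that change more than twofold in a consistent direction. A small, functionally miscellaneous set points to an artifact. A coordinated pathway may be a true consequence of the mutation and should remain.

Next, select 3,000 variable genes in the satellite cells, subtract the exclusions, and use the top 2,000 remaining for scaling and PCA. Leave the count matrix whole.

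The named genes are known from observation and do not trouble every dataset. Their influence is judged by repeating the clustering without exclusions and comparing loadings, markers and library mixing. Firm attribution to genotype requires replicate libraries.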